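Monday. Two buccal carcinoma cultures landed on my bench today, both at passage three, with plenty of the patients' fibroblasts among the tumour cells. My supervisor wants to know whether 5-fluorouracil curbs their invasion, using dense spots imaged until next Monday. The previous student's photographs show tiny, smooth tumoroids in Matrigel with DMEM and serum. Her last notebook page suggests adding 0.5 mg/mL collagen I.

If I add that collagen, the fibroblasts will haul on it, and by about Saturday the gels could be collapsing. I might then read smaller spots as drug activity. Even a low dose is not known to be safe.

So I will stay with straight Matrigel, at 4 mg/mL, and change the feed to encourage invasion: half complete endothelial growth medium, half filtered medium conditioned by tumour fibroblasts. There is little evidence behind this yet, so both cultures get untreated wells, which I will examine all week for outgrowth and retreating gel edges.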